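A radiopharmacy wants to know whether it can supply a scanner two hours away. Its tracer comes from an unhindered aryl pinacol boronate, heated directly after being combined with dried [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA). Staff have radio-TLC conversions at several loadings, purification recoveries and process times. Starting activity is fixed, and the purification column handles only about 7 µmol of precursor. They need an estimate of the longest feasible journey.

Begin with how delivered activity arises. Starting activity A is multiplied by fractional conversion C, decay-corrected recovery R, and decay during processing time p and travel time d, both in minutes:

Delivered activity = A × C × R × 2^(−(p + d)/109.7).

Setting this equal to the required activity D gives

d = 109.7 × log2(A × C × R / D) − p.

Each doubling of C thus buys about 110 minutes. It is tempting to read C from the existing curve, but conversion depends on addition order as well as loading. Letting copper meet fluoride before the boronate can roughly double it when precursor is limited, possibly because a copper–fluoride complex forms and eases transmetalation. That takes five minutes, so the present data could understate the range by around 100 minutes. Obtain C this way instead.

1. Prepare 7 µmol boronate (0.007 × molecular weight, in mg) in 300 µL DMA and, separately, about 4.9 mg copper complex in 100 µL DMA.
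2. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and take it up in 200 µL n-butanol, keeping the final butanol:DMA ratio at 1:2.
3. Stir the fluoride with just the copper solution for 5 minutes at room temperature.
4. Introduce the boronate and stir for 10–15 minutes at 110 °C. Cool, then quench with 1 mL water.
5. Repeat with and without the pre-stir several times. The gain has little replication behind it, five minutes is only a working value, and hindered substrates should not be expected to recover.
6. With the pre-stir retained, trim boronate and copper together only while C stays above target. Pick the heating time t that maximizes C × 2^(−t/109.7).
7. Verify the product by HPLC co-injection, and measure R under conditions that resolve it from an authentic standard of the protodeboronated arene, which may bind the same target.

Insert the new C, R and p, including release testing. Delivery is feasible if d comfortably exceeds 120 minutes.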